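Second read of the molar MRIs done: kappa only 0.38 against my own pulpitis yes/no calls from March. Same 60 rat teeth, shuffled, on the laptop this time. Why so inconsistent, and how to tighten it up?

My first suspect is a shifting threshold for "bright enough," made worse by the laptop. Rat pulp is only a few pixels across, so screen, windowing and room light can easily flip borderline calls. In young rats, sound pulp horns are also T2-bright and look much like those under moderate caries, so calls based on a bright horn are largely guesses.

Lay out the two reads in a two-by-two table. Flips mostly in one direction suggest a display or threshold shift, while flips both ways suggest vague criteria or different slice choices. Check raw agreement too, because kappa can be low despite good agreement when most teeth fall in one class. Then reread all 60 blind on the March monitor after two weeks. If agreement with March recovers, the laptop was the main problem.

To tighten it, fix the monitor, viewer, zoom, lighting and windowing rule. Write down which slices to use and what counts as positive. For caries, count brightness spreading beyond the horn or a dark zone at an exposure, and call horn-only brightness indistinguishable from normal. Keep reference images from outside the test set beside you, including age-matched sound molars. Practice on those, then test yourself and a second blinded reader, aiming for at least 0.6. With 60 teeth, expect uncertainty of about ±0.25.

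If it stays low, try measuring the bright fraction of coronal pulp and report an intraclass correlation. That measure is unvalidated, but the peak pulp-to-muscle ratio changes little before exposure. Either way, check a subset against histology, since consistent calls can still be wrong or miss early pulpitis.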